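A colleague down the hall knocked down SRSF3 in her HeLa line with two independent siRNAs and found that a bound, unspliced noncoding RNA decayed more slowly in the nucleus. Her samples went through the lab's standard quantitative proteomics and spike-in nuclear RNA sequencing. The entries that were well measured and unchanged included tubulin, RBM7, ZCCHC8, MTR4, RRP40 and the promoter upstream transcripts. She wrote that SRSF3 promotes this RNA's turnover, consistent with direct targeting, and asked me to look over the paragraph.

Her reading is sound. A result like this becomes hard to interpret when SRSF3 knockdown also drains the exosome adaptor NEXT, as it can in HeLa cells. Many nuclear RNAs may then persist, and binding by SRSF3 says little about why any one of them does.

Her own tables answer that concern. All three NEXT subunits and a core exosome subunit were measured as proteins in the very samples that showed stabilization, and they did not move. The promoter upstream transcripts, which depend on that machinery for removal, did not move either. The machinery is evidently present and working, so I see no reason to request partner rescues or to repeat those measurements by western.

I reviewed the paragraph as I would any decay result. The agreement between siRNAs makes an off-target effect unlikely, and she measured decay itself, so she is not inferring it from abundance. The phrase "consistent with direct targeting" suits the binding evidence without claiming a proven mechanism. I told her to keep the paragraph as written.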